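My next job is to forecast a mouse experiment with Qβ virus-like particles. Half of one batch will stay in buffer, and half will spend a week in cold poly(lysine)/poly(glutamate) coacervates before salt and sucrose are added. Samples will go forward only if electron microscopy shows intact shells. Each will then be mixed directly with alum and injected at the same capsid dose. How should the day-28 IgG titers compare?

Broken particles are the obvious fear, but the microscopy requirement takes care of that. I'm more interested in the word "directly", which means that everything used to hold the particles is still there at injection. When a result depends on contacts between surfaces, a sticky bystander can spoil it while the structure looks perfect.

The bystanders here are long charged chains, and the contacts are those of the capsid with B-cell receptors and with alum. It's tempting to predict a bonus, since polycations can be adjuvants, and first principles won't tell me which effect wins. What I do know is that parvovirus recovered from this polymer pair and given with alum raises less IgG than free virus, even unheated and fully infectious. Hidden epitopes or competition for alum could explain that, as could the release solution. If I promise equal titers on the strength of intact shells, we may end up dismissing a real deficit as bad injections.

I'll therefore forecast lower IgG from the coacervate half, with the polypeptides as the likely interference. For Qβ, a different nonenveloped particle, that is only a suspicion, and I can't attach a fold change. I'll compare antibody binding in solution at equal capsid concentration, where masking should show as weaker binding. To settle the forecast, I'll ask for a small pilot at matched antigen and alum doses, titrate the sera on native particles, and report the coacervate-to-free ratio of geometric mean titers with its confidence interval.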